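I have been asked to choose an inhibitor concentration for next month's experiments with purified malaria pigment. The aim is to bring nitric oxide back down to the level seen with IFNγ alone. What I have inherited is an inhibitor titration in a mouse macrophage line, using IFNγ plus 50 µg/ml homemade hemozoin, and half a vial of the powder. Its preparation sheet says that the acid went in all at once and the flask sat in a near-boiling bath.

Ordinarily I would read the concentration off the curve, but that assumes our powder pushes cells as hard as the real pigment will. Sudden acidification and high heat tend to yield aggregated nanocrystals. Weight for weight, these roughly triple the IFNγ response, where parasite-sized synthetic crystals double it. Getting back to baseline would mean removing two-thirds of the output in one case and half in the other.

Should I therefore use less inhibitor? I can't conclude that. Lipid-bearing natural pigment can be stronger than acid-precipitated hemozoin, though the support is slim and crystal size unmeasured. I could be wrong either way.

First I'll book scanning electron microscopy and Cu Kα diffraction. I want even 0.8–1.0 µm crystals, with (031) and (131) widths near 0.3° rather than 0.8°, allowing for the instrument. Otherwise I'll remake and recheck the powder, using stirred dissolution, a stirred 20-minute acid addition and 18 undisturbed hours at 70°C. Then I'll repeat the titration against both that batch and natural pigment, matched for heme. The natural pigment curve will decide the concentration.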